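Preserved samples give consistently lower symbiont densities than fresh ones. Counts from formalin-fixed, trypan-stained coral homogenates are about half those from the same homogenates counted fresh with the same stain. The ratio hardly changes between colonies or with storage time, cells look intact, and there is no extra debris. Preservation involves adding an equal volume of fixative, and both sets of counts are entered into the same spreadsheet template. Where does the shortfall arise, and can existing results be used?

The shortfall almost certainly comes from an uncorrected dilution. An equal volume of fixative halves the concentration, and the shared template probably omits that step. Cell loss would usually vary with colony or storage time.

- Trace one preserved sample from raw count to final density, checking whether the volume used includes the fixative.
- To confirm, dilute a fresh homogenate 1:1 with filtered seawater and count it with the usual stain and template. It should match the fixed count.

If so, existing results are usable. Multiply the preserved densities by two, keep the raw counts, and add a fixative dilution column to the template. Percentages need no correction. If the dilution was already included, check for cells lost in rinsing or left settled in the tube.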